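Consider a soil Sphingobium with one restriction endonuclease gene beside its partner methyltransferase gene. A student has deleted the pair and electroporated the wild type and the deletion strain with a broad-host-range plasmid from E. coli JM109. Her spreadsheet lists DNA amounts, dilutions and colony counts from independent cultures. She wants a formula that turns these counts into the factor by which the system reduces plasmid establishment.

A colony arises when a plasmid enters a cell and survives every barrier. Write transformants per microgram as T = U/(R × B), where U covers entry and establishment, R is the system's fold restriction, and B represents other barriers.

Deletion makes R equal to one. Even with equal U, therefore:

T(deletion)/T(wild type) = R × B(wild type)/B(deletion).

This equals R only if B stays constant. However, methylation also regulates genes, and losing it can derepress a nuclease that cuts DNA methylated by E. coli Dcm or the wild type. If B rises about R-fold, the ratio is one, however large R is. The mutant can still grow and sequence normally, since its chromosome lacks the target mark and no further mutation is required. Nobody knows how common this is.

The key is to hold B constant by preserving methylation and disabling only the endonuclease. For plasmid with unprotected sites:

R = T(endonuclease-only mutant)/T(wild type).

The procedure follows from these equations.

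1. Transform all three strains with plasmid from JM109, the wild type and the deletion strain, optionally adding methylation-deficient E. coli as a source.

2. Calculate R, with intervals on log efficiencies because the factors multiply. Protected, wild-type-derived plasmid should give approximately one.

3. Compare sources within the deletion strain. Its own plasmid differs from wild-type-derived plasmid only by the system's mark, so a large advantage implicates methylation-dependent restriction. Losing that advantage after repassage through JM109 points to modification rather than mutation.

4. Grow competent deletion cells expressing the methyltransferase alone or carrying empty vector. Repression of B predicts gains with methylated plasmid and none with the strain's own.

5. If these predictions hold, search transcriptomes from those conditions genome-wide for induced nucleases. Removing the candidate from the deletion strain should equalize sources. Promoter reporters with intact and disrupted methylation sites test direct repression.

Weak restriction requires R tightly around one. Agreement between both mutants across sources would validate her original ratio, but her present spreadsheet measures only net transformation and leaves R undetermined.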